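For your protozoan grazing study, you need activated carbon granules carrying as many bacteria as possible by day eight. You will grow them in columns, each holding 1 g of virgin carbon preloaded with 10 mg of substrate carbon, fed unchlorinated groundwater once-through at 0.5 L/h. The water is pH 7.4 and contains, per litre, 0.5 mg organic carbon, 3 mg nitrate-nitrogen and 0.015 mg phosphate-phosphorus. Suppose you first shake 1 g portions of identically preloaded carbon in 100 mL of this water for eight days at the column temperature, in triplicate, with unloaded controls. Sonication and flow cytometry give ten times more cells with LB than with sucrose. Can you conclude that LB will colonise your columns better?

To carry the ranking from flask to column, we need the counts to reflect attached cells, the difference to come from the preload, and the same thing to limit growth in both systems. Sonication recovery may differ between biofilms, but a tenfold bias on the same carbon is a stretch, and the unloaded controls cover background growth and particles. Temperature and duration match. That leaves the limiting resource, so let's do the budget.

Each flask holds 10 mg of substrate carbon, while its 100 mL of water supplies 0.3 mg of nitrogen and just 1.5 µg of phosphorus. If we assume a 40% yield and roughly 40 g of biomass carbon per gram of phosphorus, using all the substrate would make 4 mg of biomass carbon and require about 0.1 mg of phosphorus and 0.8 mg of nitrogen. Sucrose brings neither, so its flask has only one or two percent of the phosphorus it needs. LB brings both in its yeast extract and tryptone. We could easily get a tenfold difference from that alone.

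Now we run a column at 0.5 L/h for 192 hours. That is 96 L, delivering 1.44 mg of phosphorus and 288 mg of nitrogen, nearly a thousand times the flask's supply. Even if the cells capture only a tenth of that phosphorus, they can use all the sucrose. Meanwhile, the flow carries off desorbed material that the flask would retain, including LB's poorly adsorbed nutrients. If sucrose is released gradually while LB's most usable components wash out early, the ranking could reverse. We don't know those release rates, so LB might still win, but the flask cannot tell us.

So we can't conclude that LB will colonise the columns better, because there is a serious risk that its advantage comes from phosphorus starvation peculiar to the flask. We should compare both preloads in replicate columns at the real flow and choose on attached counts at day eight.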